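Two gentle washes can make dried microalgae yield an extract that is far less toxic to cultured cells. They remove something, possibly salts left from cultivation, whose harm would otherwise be blamed on the algae. In general, whatever travels unannounced in a material can have its effects assigned to the biology.

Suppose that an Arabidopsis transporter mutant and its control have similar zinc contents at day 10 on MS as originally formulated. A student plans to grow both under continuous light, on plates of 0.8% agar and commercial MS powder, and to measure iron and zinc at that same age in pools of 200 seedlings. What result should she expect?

She is letting a product stand in for a recipe. Anything else in that product will reach every replicate, and so look like a dependable finding.

- The algal powder matches the MS powder.
- The removable residue matches an unlisted ingredient.
- Apparent algal toxicity matches a mutant that seems defective on standard medium.

The analogy can't identify the ingredient, but MS premix is known sometimes to contain citrate, at 50 µM in one product. The original formula has none. If hers does, iron may fall, and a responsive mutant may have only about half the control's zinc.

Washing can't help with a soluble powder, so she should build the baseline from individual salts. She should add 0, 50 and 100 µM citrate to separate portions at pH 5.7, grow both lines on each beside the premix, and report any citrate-dependent difference as a conditional phenotype.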